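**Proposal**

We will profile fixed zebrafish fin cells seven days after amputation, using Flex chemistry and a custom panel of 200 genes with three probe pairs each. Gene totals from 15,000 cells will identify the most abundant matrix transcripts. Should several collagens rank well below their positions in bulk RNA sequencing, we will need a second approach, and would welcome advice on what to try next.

**Review**

The ranking assumes that many different sequences are recovered about equally well. Where that fails, the disfavoured ones look rare, and additional data inherit the same skew. Bacterial genome assembly offers a warning: at extreme GC content, starting from short reads can omit entire gene clusters despite ample coverage, possibly because of library bias or collapsed repeats.

Your collagens could likewise be undercounted if only one of their three probes works well. They would read up to about threefold low against fully detected genes, and you might wrongly dismiss them as minor components.

In human cultures, Flex probes within a gene can differ by over two orders of magnitude, and perhaps 30% fall short of a fifth of the best. The reason is untested, and your zebrafish panel needs its own check.

I would make that check the fallback, ahead of further sequencing. Tabulate each probe's mean across real cells, including zeros. If contributions are lopsided, try excluding probes under 0.2 of their gene's maximum, averaging the others per cell, and normalising. Improvement is not assured, so present both rankings beside the bulk data.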